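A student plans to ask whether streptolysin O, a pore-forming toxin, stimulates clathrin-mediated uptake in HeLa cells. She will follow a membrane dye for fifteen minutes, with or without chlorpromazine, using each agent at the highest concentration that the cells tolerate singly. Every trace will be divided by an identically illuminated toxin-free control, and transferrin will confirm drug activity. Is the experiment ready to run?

Photobleaching is the familiar objection, but the identically illuminated controls allow for it. The weakness lies in choosing two doses separately and applying them together. Agents that act on one barrier can jointly breach it, and an assay that counts probe inside cells may then register injury as transport.

Both the toxin and chlorpromazine enter the plasma membrane. If added damage replaced the signal that the drug removed, the student would wrongly exclude clathrin. There is a precedent with the related toxin pneumolysin: in glia, chlorpromazine inhibits uptake at a low toxin dose, but at higher doses increases cytotoxicity and no longer inhibits. The evidence is thin and the mechanism unsettled, so for streptolysin O in HeLa cells this is a suspicion to test.

The plan is ready once it includes that test. She should set up vehicle, inhibitor, toxin and both across several toxin doses, reaching well below the sublytic limit, and determine the fraction of cells admitting propidium iodide during the fifteen minutes. A usable dose stimulates uptake while permeabilizing fewer than about 5%, with no increase from the inhibitor. If chlorpromazine sensitizes the cells, she should lower the toxin and compare at matched cytotoxicity. If no dose qualifies, she needs another inhibitor.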